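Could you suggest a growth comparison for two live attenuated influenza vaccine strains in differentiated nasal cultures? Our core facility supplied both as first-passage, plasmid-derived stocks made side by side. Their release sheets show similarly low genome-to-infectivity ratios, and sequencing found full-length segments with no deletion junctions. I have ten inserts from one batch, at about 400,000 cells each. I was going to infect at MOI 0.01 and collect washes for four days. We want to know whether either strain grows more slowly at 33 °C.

Your single dose of 0.01 is a reasonable design for these stocks.

One dose becomes misleading when the preparations carry different loads of defective interfering particles, as can happen when a passaged isolate is set against a plasmid-rescued virus. Titration misses those particles, yet they compete with intact virus and can induce interferon. Such a pair needs several doses, starting at 0.001. Your stocks have the same short history, and the release sheets already cover the two direct checks: genomes per infectious unit and defective genomes. Neither shows a problem, so spend your inserts on replication.

1. Count the cells on two inserts, and randomly assign the other eight, four to each strain.
2. Titer both stocks in the same assay, because an error here shifts the whole early curve.
3. Multiply the cell count by 0.01. At 400,000 cells, each insert needs 4,000 infectious units.
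4. Rinse off the mucus, apply equal inoculum volumes for an hour at 33 °C, and wash all inserts alike. Back-titer the leftover inocula.
5. Collect a baseline apical wash, followed by washes at 12, 24, 48, 72 and 96 hours. Keep the volume, contact time and freezing history constant.
6. Titer samples from both strains together, and confirm that every insert became infected.
7. Fit log titer against strain, time and their interaction, with a random effect for insert because you sample each one repeatedly. Report the differences before the plateau with confidence intervals.

If one strain lags consistently while titers are rising, and the back-titers agree, read that as slower growth in these cultures. Repeat with another donor's cells before extending the conclusion beyond this batch.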